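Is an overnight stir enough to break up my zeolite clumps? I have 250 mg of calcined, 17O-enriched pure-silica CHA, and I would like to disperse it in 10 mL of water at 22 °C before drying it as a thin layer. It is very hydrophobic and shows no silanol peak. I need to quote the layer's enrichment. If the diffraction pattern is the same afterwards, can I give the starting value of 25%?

Keep that batch out of water for now, and quote a new measurement for anything you do wet. Ordinary water takes oxygen label out of pure-silica CHA at room temperature. Being hydrophobic and free of detectable silanols does not protect it. An unchanged pattern would tell you only that it is still crystalline. Silicon NMR may show new silanols after stirring, but it cannot tell you which oxygen isotope remains.

Try spreading the labelled powder dry first, and use unlabelled CHA to experiment with dispersions. Retention in dry storage isn't established, so check the enrichment when you come to use it.

If you need the slurry, take a small portion and halve it. Give one half the exact overnight treatment and keep the other dry. Put both through the same drying, weigh them, and compare 17O intensity per milligram. Any drop beyond your measurement scatter is lost label. Switching to shaking reduces exchange in CHA without stopping it.

For the finished layer, run short-flip-angle 17O magic-angle-spinning NMR on dried material against a known standard, and publish that number.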